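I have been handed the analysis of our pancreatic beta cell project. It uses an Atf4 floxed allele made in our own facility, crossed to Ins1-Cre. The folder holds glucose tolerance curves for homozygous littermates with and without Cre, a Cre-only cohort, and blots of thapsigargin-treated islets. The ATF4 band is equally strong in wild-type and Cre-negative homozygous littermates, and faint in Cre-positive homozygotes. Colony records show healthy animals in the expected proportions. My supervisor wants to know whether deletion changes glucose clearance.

My reference group will be the Cre-negative homozygotes, provided they have working ATF4. That assumption fails when an inserted loxP site or cassette damages the gene by itself. The Atf4 allele MGI:4360510 is reported to do this through a disrupted first splice donor, leaving both groups deficient and hiding the effect of Cre. With an untested stock, I would sequence the junctions and compare induced protein against true wild types.

Ours is a different allele, and the comparison that matters is already in the folder. Under stress, in the tissue we care about, our homozygotes make as much ATF4 as their wild-type siblings. They are healthy, and Cre removes most of the signal. A faint remainder is reasonable because islets contain other cell types. There is no reason for further allele testing.

I will calculate the area under each mouse's glucose curve and compare homozygotes with and without Cre, accounting for sex and litter. I will check the Cre-only cohort for a driver effect, then report the difference with its confidence interval.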